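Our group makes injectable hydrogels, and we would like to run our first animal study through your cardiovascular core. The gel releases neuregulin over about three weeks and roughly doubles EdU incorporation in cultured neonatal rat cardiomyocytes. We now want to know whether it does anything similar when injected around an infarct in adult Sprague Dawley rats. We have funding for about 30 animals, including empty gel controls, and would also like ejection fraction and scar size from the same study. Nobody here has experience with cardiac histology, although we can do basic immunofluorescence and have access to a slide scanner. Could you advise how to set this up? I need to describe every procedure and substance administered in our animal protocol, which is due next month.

I would run one four-week study with 13 neuregulin gel rats, 13 empty gel rats and four shams, expecting about ten survivors per infarct group. Substitute saline-injected infarcts for shams if the gel's own effect matters.

Ligate the LAD permanently, then inject randomized, coded gel into four border sites, about 20 µL each. Give EdU at 20 mg/kg intraperitoneally daily on days 1 to 21 to cover release. Minipumps reduce handling but add an implantation. Perform echocardiography at baseline, day 3 and day 28.

In the protocol, list intubation, ventilation, thoracotomy, ligation, injections, echocardiography, monitoring, humane endpoints and terminal harvest. Substances include every gel component, neuregulin, EdU and vehicle, isoflurane, oxygen, buprenorphine, bupivacaine, saline, eye lubricant, skin antiseptic, depilatory, ultrasound gel and KCl for arrest under deep anesthesia. Have your veterinarian confirm doses.

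Fix hearts in formalin for 24 to 48 hours, with duodenum to confirm EdU delivery. Have a histology core cut paraffin sections at five levels and stain with Masson's trichrome, which your scanner can image for scar size.

For EdU, costain with PCM1, troponin T, WGA and DAPI, piloting on spare tissue first. Confirm positives by confocal, since scanners confuse overlapping nonmyocyte nuclei with myocytes. Expect far less labeling than in neonatal cultures, and report it per rat as DNA synthesis, which does not prove division.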